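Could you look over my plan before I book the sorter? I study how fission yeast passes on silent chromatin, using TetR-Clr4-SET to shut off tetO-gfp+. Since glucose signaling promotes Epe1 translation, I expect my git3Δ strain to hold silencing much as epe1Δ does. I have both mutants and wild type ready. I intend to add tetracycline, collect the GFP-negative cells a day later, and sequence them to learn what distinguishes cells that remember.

Run cytometry without tetracycline before you book anything. Although git3Δ lowers Epe1 and increases spreading at a native boundary, it weakens initial silencing at this reporter, as does low glucose. The evidence is limited and the cause unknown, so measure the defect in your strain.

Fix the off gate at the 99th percentile of cells lacking GFP. Then compare each whole distribution with silenced wild type and an unsilenced control.

Where baselines match, as they should for epe1Δ, calculate retention as final off fraction divided by initial off fraction, and compare by doublings as well as hours.

If git3Δ starts brighter, report an initial silencing defect and leave inheritance unresolved. The ratio cannot correct for different starting chromatin, and it becomes unstable when few cells are off. Do not sequence the late dark cells as a memory population.

If there is a distinct off peak beforehand, consider sorting it before release, checking H3K9 methylation by ChIP, and following it with and without tetracycline. Your conclusions would cover only that subset.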